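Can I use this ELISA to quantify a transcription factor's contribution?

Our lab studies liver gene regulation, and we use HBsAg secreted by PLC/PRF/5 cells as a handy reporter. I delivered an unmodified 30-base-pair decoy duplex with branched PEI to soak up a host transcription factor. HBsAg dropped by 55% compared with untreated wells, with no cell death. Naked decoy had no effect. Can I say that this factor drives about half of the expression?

You can't yet. Even unrelated short duplexes can lower secreted HBsAg by about that much once complexed with branched PEI, without toxicity. Naked decoy, PEI alone and PEI with plasmid would all miss this.

The size is uncertain in your line, so measure it using an unmodified 30-base-pair duplex lacking the binding site, at the same dose and PEI-to-DNA mass ratio. Your decoy's specific effect is 1 − (decoy signal / control signal), assuming the effects multiply. Give both values relative to untreated wells, and reproduce the difference with another carrier before crediting the factor.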